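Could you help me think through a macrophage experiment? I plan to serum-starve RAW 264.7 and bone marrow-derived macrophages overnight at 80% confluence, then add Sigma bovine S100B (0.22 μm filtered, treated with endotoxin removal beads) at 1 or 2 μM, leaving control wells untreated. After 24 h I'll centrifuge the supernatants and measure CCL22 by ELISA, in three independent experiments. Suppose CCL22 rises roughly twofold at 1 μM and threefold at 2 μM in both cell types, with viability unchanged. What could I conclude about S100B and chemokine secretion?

The main alternative to weigh is residual endotoxin, since macrophages respond to very little and filtration won't remove it. Removal beads work best when the protein doesn't hold on to lipopolysaccharide, and S100B has a calcium-exposed hydrophobic surface that might retain some. You are adding roughly 10 to 40 μg/mL, depending on dose and whether molarity refers to monomer or dimer, so about 0.1 EU/μg could matter. Neither dose dependence nor agreement between cell types would exclude that.

However, this worry mostly comes from proteins made in E. coli, which start heavily contaminated. Sigma's bovine S100B is purified from brain, so the beads should only have incidental contamination to clear. If you stimulate without serum, the shortage of lipopolysaccharide-binding protein further blunts responses to traces. Endotoxin is therefore an unlikely explanation for the whole rise.

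You could reasonably conclude that extracellular S100B at 1 to 2 μM increases CCL22 release, dose-dependently, from serum-starved mouse macrophages, both RAW 264.7 and primary, without detectable toxicity. An endotoxin reading on the treated stock, with spike recovery, would firm up the attribution. The result wouldn't identify the receptor, distinguish increased synthesis from increased export, or extend to other chemokines.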